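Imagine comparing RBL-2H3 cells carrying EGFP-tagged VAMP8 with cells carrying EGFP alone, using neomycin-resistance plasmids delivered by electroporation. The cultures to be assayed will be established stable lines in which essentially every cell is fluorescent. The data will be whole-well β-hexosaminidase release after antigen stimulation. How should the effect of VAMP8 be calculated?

Begin with what a well adds together. If a fraction p of its cells express the construct and release a percentage T, while the others release C, then for similar enzyme contents

W = pT + (1 − p)C, and so W − C = p(T − C).

Two days after transient electroporation, p is often near one half, and a pooled assay can overlook a real difference. That is when RBL-2H3 cultures call for 0.6 mg/ml G418 from hour 24 to hour 48.

These cultures are uniformly expressing stable lines, whose production requires prolonged selection. With p close to 1, the equation reduces to W − C = T − C. The ordinary comparison already measures the effect, and an extra day of enrichment has no role.

Maintain the lines as usual, plate equal viable numbers and sensitise with IgE. For each well, divide released activity by total activity, then subtract the corresponding value without antigen. Use several independent lines to guard against clonal differences, and report VAMP8 release minus control release directly.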